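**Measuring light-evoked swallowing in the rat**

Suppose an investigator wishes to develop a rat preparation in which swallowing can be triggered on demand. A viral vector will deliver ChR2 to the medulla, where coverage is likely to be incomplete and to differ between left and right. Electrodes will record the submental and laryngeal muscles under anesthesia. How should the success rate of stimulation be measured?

A swallow is an ordered sequence, and activity in two muscles does not by itself show that the sequence occurred. In urethane-anesthetized mice with reduced, uneven ChR2 expression in the postinspiratory complex, light can drive both muscle groups with the laryngeal peak leading, in a burst that lengthens with the pulse. Recruitment of too few neurons, or mostly those of one side, is probably responsible. The effect cannot be assumed in rats or at other sites, but it is a risk to check because it would exaggerate the success rate.

Begin by recording swallows to oral water. The mouse volume is 0.1 cc, which should be adapted for the rat, and some affected mice fail to swallow it. Use these records to establish normal peak order. Do not demand a match in size, since light-evoked swallows in mice are roughly a third shorter and can be weaker.

Next, vary the stimulus. The mouse protocol provides a starting point, with 25 bilateral pulses each of 40, 80, 120, 160 and 200 ms, at 0.75 mW per laser and random phases of breathing. For every response, compute:

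lag = laryngeal peak time − submental peak time

Then plot burst duration against pulse length. These two measurements decide the classification. A swallow has a positive lag, continues beyond a brief pulse and changes little in duration. The lookalike has a negative lag and grows with the pulse. Afterward, relate the response types to transfected cell counts on each side.

If reversals appear, investigate them in an animal that swallows to both water and light. Interleave one-sided and bilateral pulses of 40 and 200 ms early in the respiratory cycle, dimming each until swallowing fails. Reversal with one-sided light alone points to asymmetry, while reversal with dim bilateral light too points to insufficient drive. Its absence directs attention to placement or animal state.

Base the success rate on verified swallows, and tabulate any reversed, pulse-dependent responses separately as ambiguous.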